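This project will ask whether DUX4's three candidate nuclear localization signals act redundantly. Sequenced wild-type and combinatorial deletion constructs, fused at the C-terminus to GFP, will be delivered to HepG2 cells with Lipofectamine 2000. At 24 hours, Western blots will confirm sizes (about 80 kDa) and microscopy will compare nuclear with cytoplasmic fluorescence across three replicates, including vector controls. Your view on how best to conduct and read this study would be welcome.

One consideration is whether GFP changes DUX4 transport. To mislead, the tag would have to mask a signal or impose its own localization. GFP has no strong targeting signal, sits at the opposite end from the N-terminal basic motifs and is shared by every construct. A nuclear wild-type fusion would make serious interference unlikely. The added mass also helps by slowing passive entry through nuclear pores, and the Western blots should reveal any substantial free GFP.

DUX4 toxicity could distort localization in dying cells, but imaging at 24 hours should leave enough intact ones to compare at similar, moderate expression. A subtler issue is that the basic motifs lie within the homeodomains, so deletions could weaken DNA binding and nuclear retention as well as import. This limits the mechanistic interpretation without undermining the test of redundancy in localization.

The study is sound as planned. It is best read from background-corrected nuclear-to-cytoplasmic intensity ratios in individual cells, using a DNA stain to define nuclei, unsaturated images and GFP alone as a reference for untargeted distribution. Little effect from single deletions, followed by a clear loss in combinations, would support redundancy, with each double deletion showing how well the remaining motif suffices. A large loss from one deletion would identify a dominant signal. If the triple mutant remains enriched in the nucleus, the three motifs do not account for all localization, and another import determinant or nuclear retention should be examined next.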